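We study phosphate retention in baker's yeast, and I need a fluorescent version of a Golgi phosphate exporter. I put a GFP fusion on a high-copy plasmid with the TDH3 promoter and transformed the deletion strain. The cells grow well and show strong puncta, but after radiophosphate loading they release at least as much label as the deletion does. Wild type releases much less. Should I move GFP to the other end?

Change the dose before you change the tag. Your plasmid probably makes a large excess of exporter, and even a barely visible share at the plasma membrane could release enough phosphate to hide successful rescue. Healthy growth and mostly punctate fluorescence are compatible with that.

The decisive experiment is to integrate one copy under its own promoter in the deletion strain. Verify near-normal transcript levels in two or more isolates, and run them beside wild type, the deletion and your current strain. Load with tracer, wash cold, resuspend in unlabeled phosphate and pellet samples at intervals. Efflux is supernatant counts divided by supernatant plus pellet counts. Wild-type values clear the fusion, whereas deletion-like values justify retagging.

Separately, put the high-copy plasmid into wild type and compare it with empty vector. Extra release there cannot reflect failure to complement. Check sulfate release for general leakage, and image both expression levels at identical settings with a plasma membrane marker. Surface export is inferred rather than directly measured, and not every Golgi transporter behaves this way, so test yours.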